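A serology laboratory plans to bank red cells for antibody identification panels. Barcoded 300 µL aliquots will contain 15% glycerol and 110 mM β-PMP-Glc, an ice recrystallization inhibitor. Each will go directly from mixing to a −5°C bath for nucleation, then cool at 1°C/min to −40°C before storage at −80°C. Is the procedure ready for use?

Notice that no time separates adding the protectant from chilling the cells. This is harmless if an additive works purely on the surrounding ice, but where it also interacts with cells, the minutes before freezing can decide its effect.

Glycerol tolerates the direct transfer. The glucoside, for unknown reasons, becomes damaging, leaving integrity 10–20 percentage points lower than glycerol alone would. The laboratory would lose scarce panel cells through the very ingredient meant to save them.

The procedure needs a timed hold of 5–10 minutes at room temperature before nucleation, which raises expected integrity to about half. Begin with 10 minutes, and stagger the mixing so that all aliquots wait equally. Waiting on ice does not substitute, and 30 minutes is too long. Keep the full 110 mM, because partial exposure need not give partial protection: 55 mM can also underperform glycerol. Confirm the gain on plentiful cells, against a glycerol control, before committing rare ones.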